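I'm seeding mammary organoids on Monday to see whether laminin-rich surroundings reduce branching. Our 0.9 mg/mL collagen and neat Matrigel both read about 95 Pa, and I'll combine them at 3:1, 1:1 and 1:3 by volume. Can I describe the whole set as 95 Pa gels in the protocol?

No. Expect stiffness to hold at 25% Matrigel but fall below both pure gels at 50% and 75%. Mixing dilutes both networks and can reduce fibril connections, outweighing any reinforcement. Halving collagen alone softens it roughly four- to eightfold.

The dip's exact position is poorly established, so measure each blend's storage modulus in triplicate with one Matrigel lot before Monday. Branching changes in softer blends cannot be assigned to laminin alone. To avoid diluting collagen, hold it at 0.9 mg/mL using a stronger stock, then remeasure, since stiffening is possible.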